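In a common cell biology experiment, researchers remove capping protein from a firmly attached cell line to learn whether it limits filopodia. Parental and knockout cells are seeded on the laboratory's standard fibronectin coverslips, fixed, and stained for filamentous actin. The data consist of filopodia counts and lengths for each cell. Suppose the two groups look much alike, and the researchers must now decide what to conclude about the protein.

**Why is "no effect" a premature answer?**

Strong adhesion can mask the phenotype. Knockout fibroblasts can accumulate stress fibers and large focal adhesions on fibronectin, yet make numerous filopodia where they attach poorly. Spreading may raise membrane tension enough to block protrusion, though that explanation has not been measured directly.

**Which experiment would settle the matter?**

Vary the adhesiveness of the substrate. Plate parental cells and at least two independent knockout clones sparsely on uncoated glass and poly-L-lysine, keeping fibronectin for comparison. Use equal serum, fix gently, and score projected phalloidin stacks. For every surface, calculate D = mean knockout count − mean parental count, and then compare the values of D. Each surface needs its own control because normal cells also respond to the substrate.

**What would show that fibronectin had hidden something?**

D would be positive on weak surfaces and near zero on fibronectin, where vinculin staining would reveal enlarged adhesions. Time-lapse imaging should confirm that the extra structures grow outward. Masking does not occur in every cell type, so each conclusion should specify the cells and surface.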